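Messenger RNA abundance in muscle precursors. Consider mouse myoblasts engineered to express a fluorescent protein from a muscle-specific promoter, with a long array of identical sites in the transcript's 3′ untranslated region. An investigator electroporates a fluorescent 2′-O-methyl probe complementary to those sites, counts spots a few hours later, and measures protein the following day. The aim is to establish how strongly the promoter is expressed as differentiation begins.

A beacon can increase its target's mRNA and protein, and detection can saturate at doses below those causing this increase. Brightness is therefore a poor guide to loading. Titrate across 0.05-5 µM, recording the share of FISH spots detected at 5 hours. Because accurate counting does not establish normal expression, also compare quantitative RT-PCR and flow cytometry with probe-free electroporations, at 24 hours and at readout. Select the lowest plateau concentration that alters neither measurement. About 0.4-0.8 µM is a starting point, but supporting evidence is narrow, so each line requires verification.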